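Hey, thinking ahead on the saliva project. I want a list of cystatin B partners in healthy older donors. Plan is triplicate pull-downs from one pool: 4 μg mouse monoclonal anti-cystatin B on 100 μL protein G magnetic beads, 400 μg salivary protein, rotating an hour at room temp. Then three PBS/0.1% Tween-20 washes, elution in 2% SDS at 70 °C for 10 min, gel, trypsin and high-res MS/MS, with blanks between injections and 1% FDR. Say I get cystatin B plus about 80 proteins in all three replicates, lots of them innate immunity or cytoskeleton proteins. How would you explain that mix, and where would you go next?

Mass spectrometry reports whatever was on the beads when hot SDS stripped them, regardless of how it got there. The 1% FDR limits wrong identifications, and injection blanks reveal carryover, but neither tests dependence on cystatin B. Background binding from one pool will also repeat in all three replicates.

Saliva supplies plenty of background. Mucins and agglutinin form sticky assemblies with secretory IgA, lactoferrin and lysozyme, while shed epithelial cells and neutrophils contribute keratins, actin and S100 proteins. Three mild washes will not remove them all. Retaining just 0.1% of the input leaves 400 ng, ample for dozens of identifications.

Spare protein G adds a second route. Four micrograms of antibody occupies only a fraction of the likely capacity of 100 μL of beads, leaving room for salivary IgG and its associated antigens and complement. With no cystatin B partners at all, the expected result would therefore still be the bait plus dozens of immune and cytoskeletal proteins.

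The mix is most likely dominated by salivary background, possibly with some real partners that this design cannot distinguish. Functional enrichment against the whole genome would largely rediscover saliva. The next step is to repeat the pull-down beside an isotype-matched antibody and beads alone, using fewer beads and precleared saliva, and to quantify the input too. Only proteins clearly enriched over both controls should become candidates. The strongest should then be confirmed with a second cystatin B antibody or reciprocal pull-down in individual donors.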